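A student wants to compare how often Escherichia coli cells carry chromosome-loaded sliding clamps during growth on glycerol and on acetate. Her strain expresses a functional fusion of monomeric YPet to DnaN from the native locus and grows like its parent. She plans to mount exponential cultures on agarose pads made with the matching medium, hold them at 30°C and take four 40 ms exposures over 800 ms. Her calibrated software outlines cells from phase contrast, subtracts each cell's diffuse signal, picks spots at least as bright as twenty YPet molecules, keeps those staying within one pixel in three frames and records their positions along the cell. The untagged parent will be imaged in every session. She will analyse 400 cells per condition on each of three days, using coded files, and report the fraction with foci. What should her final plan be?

Counting fluorescent foci works when many labelled molecules stay in one place while the free ones blur into the background. DnaN suits this well, because loaded clamps accumulate behind replication forks and remain there far longer than 800 ms. Twenty YPet molecules correspond to about ten dimeric clamps, whereas an active replication site typically holds a few dozen. Lone clamps and sites just starting or finishing may be missed, but most replicating cells should clear the threshold.

Slower growth on acetate could conceivably make foci dimmer and so mimic a fall in their frequency. However, accumulation depends mainly on local loading and unloading at the fork, and slow growth gives YPet more time to mature, so a large bias seems unlikely. Differences in cell size, free DnaN and autofluorescence are addressed by subtracting each cell's diffuse signal and imaging the untagged parent. Two forks merging into one spot would distort a count of forks, but would leave the fraction of positive cells intact.

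Aggregates could also pass as stationary foci, although a functional, monomeric fusion at native expression makes that improbable, and the recorded positions would expose a suspicious excess at the poles. Four short exposures should cause only modest bleaching, and requiring three frames tolerates one missed detection. Pads made with the matching medium avoid a nutritional shift during imaging. Finally, 400 cells give a standard error of at most 2.5 percentage points per sample, so variation between days will probably set the real precision.

She should therefore carry out the plan unchanged, imaging exponential cells on matching pads at 30°C with the parent in every session and applying the same criteria to coded files. The result is the fraction of cells with DnaN foci on each carbon source, reported for each of the three days, with days serving as the replicates.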